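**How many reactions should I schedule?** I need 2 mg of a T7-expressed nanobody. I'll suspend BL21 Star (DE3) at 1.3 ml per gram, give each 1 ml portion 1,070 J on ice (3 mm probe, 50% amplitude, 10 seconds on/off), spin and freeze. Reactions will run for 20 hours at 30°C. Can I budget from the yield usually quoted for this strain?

**Best answer:** Your budget rests on a forceful processing step that you haven't compared with a milder one. Useful output often peaks partway up such a scale, because extra force also drives unwanted changes. Porous polymer beads have a similar window: adding more oil phase to the water bath first enlarges their pores, then shrinks them, possibly because the pore-forming material escapes.

Your scale is sonication energy, and you are at twice its optimum. A budget based on well-made extract will probably leave you short.

At about 540 J/ml, this strain can be frozen directly, so use that dose if you can. At 1,070 J/ml it benefits from run-off, a warm incubation, even for T7 expression. Add DTT to 3 mM, clarify at 12,000 × g for 10 minutes at 4°C, hold the supernatant at 37°C for an hour, and spin again before freezing. Recovery may be partial, so settle energy and run-off together, then schedule from your nanobody's soluble yield in triplicate pilot reactions.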